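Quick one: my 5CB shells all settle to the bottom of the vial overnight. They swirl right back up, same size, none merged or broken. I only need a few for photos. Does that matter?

No, that's normal, and your shells are fine. They are just slightly denser than the liquid around them, and even a tiny difference will take them to the bottom overnight. Since they swirl back up unchanged, your stabilizer is doing its job.

Settling actually helps with photos, because it gathers the shells for you. Draw 10 to 20 µL from near the bottom, slowly, with a wide-bore or cut-off tip. Put it on a slide with spacers comfortably thicker than the shells, such as a few layers of double-sided tape, and lower a coverslip on top. Seal the edges with grease to stop evaporation and drift, then give them a few minutes to come to rest. If they're crowded, dilute with liquid from the same vial, since pure water can make them swell.

Focus on the equator in bright field to show the wall, then use crossed polarizers and focus on the top and bottom to find the defects. Keep the lamp modest, because 5CB clears at about 35 °C and a warm slide can lose its texture.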